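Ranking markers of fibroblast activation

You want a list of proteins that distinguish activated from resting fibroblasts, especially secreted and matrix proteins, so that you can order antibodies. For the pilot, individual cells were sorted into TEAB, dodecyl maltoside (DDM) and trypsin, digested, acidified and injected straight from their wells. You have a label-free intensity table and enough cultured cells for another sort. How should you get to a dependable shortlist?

Check first: Count the cysteine-containing precursors. Expect almost none, because unreduced cysteines can stay in disulfides or oxidize. Many secreted proteins are disulfide-rich, so ranking this table could overlook good markers.

Remedy: Sort again with dithiothreitol (DTT) in the mix, and leave out alkylation. DTT keeps thiols free during digestion, and acid preserves them afterward. As starting conditions, use 1 µL per cell of fresh 1 mM DTT, 100 mM TEAB at pH 8.5, 0.01% DDM, 3 ng/µL trypsin and 1.5 ng/µL Lys-C. The second protease reduces missed cleavages. Incubate sealed for two hours at 50 °C, promptly add 3 µL of 0.5% TFA to reach about pH 2, and keep cold until injection. Disable fixed carbamidomethylation, or the search will miss the recovered peptides.

Verify: Results differ among laboratories, so include size-matched cells without DTT and compare identifications with match-between-runs off. If cysteine peptides remain absent, inspect the search settings, then DTT freshness. If they fade along the queue, check pH and waiting time. Rank markers once coverage is stable.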